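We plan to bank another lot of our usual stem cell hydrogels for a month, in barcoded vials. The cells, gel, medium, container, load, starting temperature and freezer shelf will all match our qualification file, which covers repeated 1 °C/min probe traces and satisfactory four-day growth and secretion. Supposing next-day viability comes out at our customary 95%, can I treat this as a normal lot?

You would be letting a quick reading speak for eventual function, which is risky wherever the reading survives a fault that the function does not. Red cells stripped of cholesterol and then refilled can regain their full content while still squeezing poorly through filters. For hydrogels, the hidden fault is probably excessive cooling speed. One passive container can cool about three times faster than another with the same label, leaving cells that look viable but then secrete less, fail to multiply or die late.

That trap depends on taking the cooling rate and later recovery on trust. Your file establishes both, for the very arrangement you will use. The stain is serving only as a routine check on a proven process.

So yes, record it as a normal lot and release it in the ordinary way.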